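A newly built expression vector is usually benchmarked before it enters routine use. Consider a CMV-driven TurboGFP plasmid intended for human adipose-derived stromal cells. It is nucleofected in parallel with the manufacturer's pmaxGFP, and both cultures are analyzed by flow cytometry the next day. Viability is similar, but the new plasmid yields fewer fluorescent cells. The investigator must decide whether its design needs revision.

That decision requires both vectors to carry an identical reporter. Percent positive counts only cells bright enough to be distinguished from autofluorescence, so it depends on the fluorescent protein as well as on the vector. Close kinship between proteins is no safeguard. Substituting nonaggregating TurboGFP for the aggregating GFP of pmaxGFP can reduce both brightness and apparent efficiency in an otherwise unchanged plasmid.

Begin by transferring the TurboGFP insert, including its translation start context, into the control backbone in place of the original GFP. Keep the reporter in the same position in both transcripts. The first gene of a bicistronic message gives roughly two-thirds of single-gene expression, and a gene following an IRES gives about a third as much as the first.

Next, transfect the stromal cells with equimolar amounts of the new vector (A), the recloned control (B), and the original control (C). Set gates on cells given a nonfluorescent plasmid. Repeat on separate days, because reagent, passaging and density can shift results twofold.

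For both percent positive and intensity, calculate ratios within each day. A/B is the vector effect, and B/C is the reporter effect. The initial benchmark measured only their product:

A/C = (A/B) × (B/C)

If A equals B and both fall below C, the insert accounts for the deficit and the backbone needs no revision. If A falls below B, examine the promoter and intron first.

Finally, inspect the histograms. Where positive cells merge with the negative peak, the percentage is especially sensitive to brightness. Any claim about delivery requires an independent measurement, such as plasmid qPCR on isolated nuclei.

Evidence for this reporter effect is limited, and stable aggregates are only a plausible explanation for it. Its size should therefore be measured as B/C in the cells of interest, and no standard correction factor should be assumed.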